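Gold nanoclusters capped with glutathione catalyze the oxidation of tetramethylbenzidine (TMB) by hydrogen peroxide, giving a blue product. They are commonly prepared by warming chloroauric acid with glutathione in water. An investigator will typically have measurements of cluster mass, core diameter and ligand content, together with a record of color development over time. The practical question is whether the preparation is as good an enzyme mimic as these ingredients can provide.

A hasty assessment would take the measured rate as characteristic of the material and underestimate its attainable activity by a factor of about 30. Activity depends heavily on the pH at which the clusters form. The untreated mixture lies near pH 2, while much faster catalysts form near pH 10. Since the products are alike in mass and ligand content, routine characterization conceals the difference.

**Preparation.** Dilute 2.00 mL of fresh 20 mM HAuCl₄ with 14.72 mL of water. Rapidly introduce 3.00 mL of 20 mM reduced glutathione, giving 1.5 thiols per gold. The decisive step follows: add 280 µL of 1 M NaOH and establish a pH of about 10 before applying heat. Hold at 70 °C for 24 hours, stirring at 500 rpm. Borohydride and ethanol give poorer catalysts and should be omitted. Prepare a small reference batch without base in parallel.

**Purification.** Transfer the product into phosphate-buffered saline by three rounds of centrifugal filtration (10 kDa, 5,000 × g, 15 minutes), and finish with a 0.22 µm membrane. Cores should measure approximately 1.7 nm.

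**Measurement.** Although grown in base, the clusters work best in acid. Assay both batches at the same gold concentration in TMB and 1 M peroxide at about pH 3. Activity is the initial linear slope at 652 nm less the slope of a cluster-free blank. Dilute samples whose traces flatten early, and rank batches by rate, whatever their luminescence. Where the improvement is modest, confirm the synthesis pH and vary the NaOH dose.

**Limits.** The procedure rests on little independent evidence, which is why the reference batch matters. Its mechanism is unsettled, and the optimum could lie above pH 10. Finished sensors should be expected to gain less than free clusters. Other metals, ligands or substrates require their own pH screen, as does optimizing luminescence.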